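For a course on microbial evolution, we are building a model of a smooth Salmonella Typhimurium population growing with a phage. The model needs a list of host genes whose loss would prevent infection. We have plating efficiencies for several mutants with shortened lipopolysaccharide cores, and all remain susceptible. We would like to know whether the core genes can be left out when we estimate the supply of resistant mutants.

Every main-chain core truncation also lacks O-antigen, and losing that cover can expose a protein receptor. The consequence for the model follows in three steps.

1. Plaques appear if either the normal route or a newly exposed route works.
2. A truncation can close the first while opening the second, so its susceptibility cannot exclude a core requirement.
3. Losing a required side branch while keeping O-antigen leaves both routes closed. Such mutants would be resistant, yet missing from your list.

Therefore, test ΔwaaB, which lacks the branch galactose, alongside its complemented strain. Verify a normal O-antigen ladder by silver staining. Divide their titres by the wild-type titre, but compare truncations with rough, complete-core ΔwaaL.

Measure attachment on susceptible strains too, because plaquing does not guarantee normal binding. The adsorbed fraction is 1 − (supernatant titre / cell-free control titre), initially at 0.01 phage per cell for 20 minutes.

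Include waaB in the model if its loss blocks infection and complementation restores it. Continued susceptibility clears only that branch. How commonly phages change routes is unknown, so let this test decide.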